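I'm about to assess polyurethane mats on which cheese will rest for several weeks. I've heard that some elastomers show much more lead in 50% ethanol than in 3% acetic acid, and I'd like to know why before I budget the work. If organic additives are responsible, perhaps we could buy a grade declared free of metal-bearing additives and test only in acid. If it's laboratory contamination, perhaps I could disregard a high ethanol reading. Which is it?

Nobody knows the cause. Ethanol might pull out metals bound in organic additives, or contamination during the test might push readings up, but neither explanation has been demonstrated. I therefore can't treat an additive declaration as grounds for skipping ethanol, or write off a high reading as an artefact.

What I can act on is the behaviour itself. With ten days at 40 °C, lead from polyurethane can be scarcely detectable in acid and more than two orders of magnitude higher in ethanol, taking it past the limit. Other formulations do worse in acid, as zinc and aluminium usually do.

So whichever grade we buy, I'll immerse two pieces in each liquid at 2 mL per cm² for that full exposure, and process mat-free blanks of both alongside them. Should the blanks be elevated or the duplicates conflict, I'll find where the trouble comes from and repeat. Otherwise, the readings stand.

I'm budgeting for both liquids, and I'll accept or reject the mats on each metal's higher result.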